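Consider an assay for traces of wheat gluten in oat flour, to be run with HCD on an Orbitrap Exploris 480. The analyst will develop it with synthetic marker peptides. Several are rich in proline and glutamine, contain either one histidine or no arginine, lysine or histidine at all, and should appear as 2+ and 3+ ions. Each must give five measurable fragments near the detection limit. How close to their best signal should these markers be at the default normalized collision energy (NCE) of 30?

Expect many to fall well short. A precursor whose charge exceeds its count of Arg, Lys and His is called overcharged, and such precursors have lower optimal energies as a group. On infusion, roughly three quarters gain clearly from tuning. The optimum can lie in the mid-teens, where several specific fragments can already be well formed. A proton with no basic side chain to hold it may promote backbone cleavage, although higher charge itself is another possible explanation.

The residue count gives the usual direction of the shift but does not supply a setting. To obtain one, infuse each standard and sweep NCE from 4 to 42 in steps of 2 for each charge from 1+ to 4+. Acquire five scans per setting in random order. Starting at 20 can miss the peak.

Among fragments at least three residues long, maximize the mean intensity of the fifth strongest. A gain is clear when that signal is at least 1.5 times its value at 30, with p below 0.05 in a one-sided Welch's test. Enter each precursor's measured optimum in the assay.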